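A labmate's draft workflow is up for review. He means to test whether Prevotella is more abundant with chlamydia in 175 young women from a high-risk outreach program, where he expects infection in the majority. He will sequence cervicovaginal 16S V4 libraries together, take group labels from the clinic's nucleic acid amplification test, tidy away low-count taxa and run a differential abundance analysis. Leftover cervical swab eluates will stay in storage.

Chlamydial reads reach a test-negative woman's library either from her own specimen or from elsewhere, such as cross-talk with the many positive libraries on the run. His tidying step erases small counts of both kinds. Yet in young, high-risk women tested with Aptima Combo 2, some such reads reflect Chlamydia trachomatis DNA that the clinical test missed. The supporting cases are not numerous, but they were confirmed in separate specimens, which cross-talk cannot explain. His draft would count such women as controls.

He should use a reference that resolves the species, such as RDP trainset 18, and list test-negative women with chlamydial reads before filtering. Their stored eluates should then be extracted and assayed for chlamydial 16S rDNA by triplicate qPCR. If his clinic uses another test, the reads are still leads, and he should include extraction blanks and preferably a non-16S target. Clinical positives keep their status regardless of reads.

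I recommend approval once the workflow moves qPCR-confirmed women to the positive group, flags the unconfirmed controls and tests Prevotella on those revised labels.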